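A placental geneticist would assume that correcting for maternal tissue leaves only fetal expression. From my reading, false maternal bias can persist, probably because cells stuck at the contact surface express genes that are scarce in the bulk reference. My general note is that unresolved neighbours get counted as residents, in every replicate.

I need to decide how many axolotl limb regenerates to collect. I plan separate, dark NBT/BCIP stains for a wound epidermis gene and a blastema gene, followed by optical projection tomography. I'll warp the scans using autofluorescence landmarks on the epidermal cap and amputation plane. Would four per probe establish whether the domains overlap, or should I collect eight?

My epidermis hugs the blastema much as those maternal cells hug the placenta, though any mixing would happen in the image. In embryonic limbs, dark stain obscures the landmark ridge, and its signal maps into the tissue below instead of outward, probably through poor landmarks and resolution. I suspect that eight regenerates would just give me a more convincing false overlap.

Before settling numbers, I'll scan a staining series for autofluorescence holes and try fluorescent tyramide, without glutaraldehyde, on markers of the two separate layers. Their overlap should shrink, though I don't expect it to vanish. Then I'll map four per probe and keep the spare regenerates for double-labelled sections.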